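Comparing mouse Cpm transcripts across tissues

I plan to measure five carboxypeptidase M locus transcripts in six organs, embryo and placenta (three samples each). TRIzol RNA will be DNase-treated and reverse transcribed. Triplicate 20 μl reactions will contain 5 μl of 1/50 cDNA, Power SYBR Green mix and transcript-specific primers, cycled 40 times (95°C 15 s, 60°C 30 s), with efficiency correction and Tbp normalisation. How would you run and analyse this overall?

Assuming 1 to 5 μg RNA per 20 μl reverse transcription, each well receives roughly 5 to 25 ng equivalent, enough to put Tbp around cycles 24 to 28. Six assays in triplicate consume only 90 μl of the 1 ml diluted cDNA, and 30 seconds is adequate for amplicons of about 70 to 150 bases.

SYBR Green also reports dimers and off-target products. However, an artefact emerging at cycle 36 represents under 1% of a target at cycle 28. It matters mainly near the detection limit, where melt curves and blanks usually expose it. Tbp can also vary between tissues, enough to blur twofold differences but rarely tenfold ones.

The plan is sound. Activate the polymerase for 10 minutes at 95°C, finish with a melt curve, verify each product once, and include no-template and no-reverse-transcriptase controls. Determine efficiencies from dilution series, aiming for 90 to 110%. All 24 samples fit in 72 wells, allowing one plate per assay. Average the technical replicates, calculate efficiency-corrected quantities relative to Tbp and a calibrator tissue, and compare log values across tissues. Report signals outside the validated range as unquantifiable. Comparing different transcripts with each other requires copy-number standards.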